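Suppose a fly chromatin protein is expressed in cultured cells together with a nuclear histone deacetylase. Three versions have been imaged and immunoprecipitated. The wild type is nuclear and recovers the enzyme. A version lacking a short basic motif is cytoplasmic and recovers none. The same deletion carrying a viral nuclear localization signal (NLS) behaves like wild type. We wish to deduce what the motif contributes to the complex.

Recovery requires both access to the nucleus and the ability to associate there. Deletion removes access, so its blank lane says nothing about ability.

Now consider two models. In the first, the motif provides only access, which the viral NLS restores. In the second, it provides access and a binding determinant, and the similarly basic viral NLS replaces both. Such mimicry is hypothetical, but distance along a flexible chain cannot exclude it. Both models predict all three observations.

Distinguishing them requires altering the motif while preserving access and adding no substitute. Complete alanine replacement fails because it destroys import. However, importin depends mainly on positions one, two and four of the classical monopartite core, which leaves position three available.

The experiment follows. Align the motif, change only that residue to alanine and separately to a milder residue, and append nothing. Verify nuclear localization, then compare co-immunoprecipitation with wild type and the deletion.

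Loss of association in a nuclear mutant contradicts the import-only model, without proving direct contact. Retention fits either model, because binding could depend on the untouched basic residues.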